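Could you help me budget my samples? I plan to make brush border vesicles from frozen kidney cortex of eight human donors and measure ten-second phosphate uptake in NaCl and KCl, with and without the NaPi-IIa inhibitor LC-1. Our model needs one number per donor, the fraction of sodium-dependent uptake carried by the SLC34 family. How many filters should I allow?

You will be getting a share by subtraction with one blocker, so I first asked what else it stops. Such estimates go wrong when the drug also silences something outside the category being credited. LC-1 does reach beyond NaPi-IIa, to NaPi-IIb and NaPi-IIc, and in human vesicles that would inflate a NaPi-IIa estimate by some 20–40 percentage points.

However, those three transporters make up the SLC34 family, so all of that extra inhibition belongs in your number. LC-1 alone will do.

After your usual titration, allow twelve filters per donor, or 96 altogether: vehicle and LC-1, in both salts, in triplicate. Expect to use 100 µM, with 1% DMSO throughout. Subtract KCl from NaCl uptake, and report the percentage that LC-1 removes as total SLC34 activity.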